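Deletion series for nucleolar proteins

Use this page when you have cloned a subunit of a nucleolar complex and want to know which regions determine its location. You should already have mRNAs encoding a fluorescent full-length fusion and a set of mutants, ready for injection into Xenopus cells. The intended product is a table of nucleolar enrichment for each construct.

A quick oocyte screen could label a true resident as non-nucleolar and every mutant as defective. The fusion has to join finished nucleoli, where its sites may be occupied by protein that seldom leaves. Working partners are no assurance: Gar1 and Nhp2 concentrate there, yet Dkc1 and Nop10, from the same complex, show no detectable accumulation.

1. Choose the host first, since this matters most. Use embryos for Dkc1, which does reach their nucleoli, probably because dividing cells keep assembling complexes. Try other early-assembling core subunits in both hosts, because the evidence is limited and qualitative. Oocytes suit readily exchanging proteins.

2. Run the full-length fusion beside Gar1 or fibrillarin before any mutants. Without accumulation, there is no targeting to lose.

3. For embryos, inject 100–500 pg at the one- or two-cell stage. This is only a customary range, so find the lowest clearly visible dose. Wait about a day, until after gastrulation, for nucleoli to form.

4. For oocytes, inject about 1 ng, wait one to three days, and isolate nuclei under oil. If nucleoplasmic glow hides the nucleoli, isolate others in oocyte Ringer's solution and allow 20 minutes for soluble protein to escape.

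5. Quantify only unwashed nuclei, which retain the soluble pool. Divide nucleolar by nucleoplasmic intensity after subtracting background. Values around one or lower mean no enrichment.

6. If the control works in oocytes but your intact, nuclear fusion fails, move it to embryos before retagging. Extra mRNA is unlikely to free occupied sites.

7. Once the parent localizes, test binding-site mutations separately from disordered-region deletions that spare those sites, so their effects stay distinguishable. Endogenous protein may mask a deletion's effect.

8. Fuse any unenriched mutant, tagged red, to an anti-GFP nanobody. Recruitment by GFP-fibrillarin shows that it can still enter the compartment.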